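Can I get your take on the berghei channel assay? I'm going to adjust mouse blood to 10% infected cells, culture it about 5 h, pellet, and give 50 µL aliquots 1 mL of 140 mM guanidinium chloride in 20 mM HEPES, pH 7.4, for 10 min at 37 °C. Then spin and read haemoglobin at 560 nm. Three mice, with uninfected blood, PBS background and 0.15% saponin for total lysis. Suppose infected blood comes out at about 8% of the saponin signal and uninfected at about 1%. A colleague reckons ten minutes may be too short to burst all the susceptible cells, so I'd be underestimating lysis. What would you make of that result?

Picture an infected cell going into that tube. After five hours in culture, its parasite has had time to mature and establish channels in the host membrane. Guanidinium and chloride are both small and pass readily through those channels, water follows, and the cell bursts once its volume has risen by roughly two thirds. At 37 °C, I'd expect that to take a few minutes or less, and entry continues while you load the centrifuge. An uninfected neighbour admits the salt much more slowly, as your 1% control indicates.

Your colleague's concern would matter if a large share of susceptible cells were still intact at ten minutes, but your numbers leave little room for that. The uninfected 90% contribute about 0.9 percentage points, leaving about 7 from infected cells. The ceiling is around 10 points, so you've already released about 70% of the theoretical maximum. The real ceiling is probably lower, because the parasites have digested some haemoglobin, and haemozoin pellets in the spin. Any young rings with little channel activity would also count towards parasitaemia without being very susceptible. Even if the whole gap came from slow lysis, waiting would only move your total from 8% to about 11%, and it could raise the background too.

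I'd read this as selective lysis of most infected cells, consistent with parasite-induced channels, and I'd keep the ten-minute endpoint. The shortfall from 10% isn't evidence that you stopped too early, and any remaining underestimate is too small to change the conclusion. Just report it as the percentage of total haemoglobin released, since it isn't an exact count of burst cells or a measure of transport rate.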